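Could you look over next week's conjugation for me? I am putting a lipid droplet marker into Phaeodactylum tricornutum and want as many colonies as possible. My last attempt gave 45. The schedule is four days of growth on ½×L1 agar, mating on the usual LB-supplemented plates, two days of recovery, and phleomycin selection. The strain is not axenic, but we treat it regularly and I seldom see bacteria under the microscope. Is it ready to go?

A quick approval would leave you with about half the cells and half the colonies per mating that you could have. Mineral growth plates seem prudent for a non-axenic alga, but with bacteria as scarce as yours, the diatoms should be on LB agar before they meet the donor.

Pour your growth plates from the mating recipe. Per litre, that is 10 g agar autoclaved in 450 mL water, with 500 mL sterile L1 and 50 mL LB added at 50°C. Spread the diatoms on Thursday and keep them lit at 18°C.

On Monday, confirm that bacteria have not overgrown, and adjust the diatoms to 5 × 10⁸ cells/mL. Concentrate 50 mL of donor at OD600 0.8–1.0 into 600 µL SOC. Combine 200 µL of each and mate on plates for 90 minutes at 30°C in the dark. Recover and select as scheduled.

Support for this comes from just one strain, so include a plain-grown batch at the same density. Should bacteria take over, knock them back and compare again.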